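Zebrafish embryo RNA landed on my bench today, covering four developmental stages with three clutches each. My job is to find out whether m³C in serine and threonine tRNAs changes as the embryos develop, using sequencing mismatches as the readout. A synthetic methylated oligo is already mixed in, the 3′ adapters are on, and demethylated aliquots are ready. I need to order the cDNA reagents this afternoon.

I will order ProtoScript II. Its M-MuLV parentage made me expect stalling, but it crosses m³C and frequently inserts the wrong base, which is exactly my signal. HIV-1 RT's sloppiness and RT-1306's success with m¹A do not make them better here.

The reaction needs the supplied buffer, 1 mM dNTPs and 10 mM DTT, with one hour at 42 °C followed, for tRNA, by 16 hours at 35 °C. Because evidence across sequence contexts is thin, I will check what fraction of oligo reads reaching the site both continue and carry a mutation.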